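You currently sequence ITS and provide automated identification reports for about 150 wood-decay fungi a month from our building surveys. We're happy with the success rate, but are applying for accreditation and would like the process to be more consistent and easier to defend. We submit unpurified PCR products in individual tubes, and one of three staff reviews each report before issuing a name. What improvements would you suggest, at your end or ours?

The biggest improvement would be a written rule for assigning names, applied identically by all three reviewers. Your success rate gives no reason to change the chemistry.

Specify minimum read quality, aligned length, identity and separation from the next species. Reasonable starting points are 400 bases at Q20 or better and 99% identity to a trusted reference, but validate these for your taxa. No identity cutoff excludes a mislabelled record, so require that the reference's ITS clusters with independently identified members of its species, and that plausible alternatives are in the database. List groups that ITS cannot resolve, and report those to genus or complex. Borderline calls should get a reverse read and a second reviewer.

At our end, I'd propose agreeing a fixed, documented cleanup and analysis procedure, with notice of changes. Each report should show quality metrics, competing matches, and software and database versions, ideally using a curated set of building fungi backed by a dated UNITE release.

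At yours, move to barcoded plates with an electronic manifest if batching suits your turnaround, or barcoded tubes if it doesn't. Include an extraction blank, PCR negative and known positive per batch, placed asymmetrically to expose a rotated plate, and archive the traces.

For validation, run 20 to 30 known samples, have all three staff name them blind, and arrange an interlaboratory exchange. Ask your accreditation body early what evidence it needs from us as an external provider, since that could affect your timetable.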